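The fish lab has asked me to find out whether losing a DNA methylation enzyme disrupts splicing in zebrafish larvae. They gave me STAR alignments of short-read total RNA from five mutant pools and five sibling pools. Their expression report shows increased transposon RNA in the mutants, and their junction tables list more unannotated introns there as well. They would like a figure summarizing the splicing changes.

A quick plot of those counts could present alignment errors as a splicing defect. More transposon RNA gives STAR more chances to split a mismatched, unspliced read between neighboring copies. Raising the support threshold will not save me, because these false introns recur and can have canonical motifs.

I need to examine the sequence at each junction, so I will run EASTR on all ten pools and the annotation. It first looks for similarity between 100-base windows centered on the donor and acceptor, keeping junctions with none. For the rest, it counts genomic matches to 30-base segments from each window and to the joined exonic ends. Similar flanks with many copies, or a joined sequence already contiguous in the genome, point to an artifact.

After dropping flagged alignments, I will plot each genotype's flagged fraction beside its recounted distinct junctions, since one does not predict the other. Flags are only probable errors, so I will check that few annotated introns were lost. I will interpret only the mutant excess that survives.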